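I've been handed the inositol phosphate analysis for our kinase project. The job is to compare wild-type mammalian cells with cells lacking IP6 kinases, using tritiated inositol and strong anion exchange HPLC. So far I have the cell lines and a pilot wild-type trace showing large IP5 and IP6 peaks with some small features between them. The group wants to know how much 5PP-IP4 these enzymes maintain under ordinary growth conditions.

My first impulse is to sum those small features, but they can move in opposite directions. The earlier one, I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5, can rise without IP6Ks and conceal a fall in 5PP-IP4. I need standards for both and fractions fine enough to keep them apart.

Matching a standard won't establish purity, either. Much of the resting 5PP-IP4 peak may depend on IP6Ks, but something else appears to elute with it. To measure that contribution, I need a control with no expressed IP6K, including IP6K3, and no detectable IP7 or IP8.

I'll label both genotypes together for about five days, extract in cold 1 M perchloric acid and divide each peak by lipid counts. Knockout divided by wild type at the 5PP-IP4 position gives R. Multiplying the wild-type level by 1 − R then estimates the IP6K-dependent pool, though it will run low if the contaminant rises in the knockout.

I'll call whatever remains unidentified. The pattern is known from only one line and separation method, so I'll measure our own R at least three times.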